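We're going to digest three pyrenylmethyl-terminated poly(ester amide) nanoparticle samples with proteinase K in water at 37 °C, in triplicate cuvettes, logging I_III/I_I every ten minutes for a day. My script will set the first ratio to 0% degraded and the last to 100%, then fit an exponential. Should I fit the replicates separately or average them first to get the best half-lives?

Settle the scaling before the replicates. Stretching a signal between its first and last values assumes that each level corresponds to one extent of reaction. An indirect signal that reverses breaks that assumption, and a fitting routine will still return a respectable-looking number.

Your last ratio may lie below the maximum, possibly because fragments aggregate. The script would then show degradation going well beyond 100% and undoing itself, with half-lives that are too short. Setting the maximum to 100% won't help, since the light-scattering count rate there is still about 30% of its initial value.

In these particles the ratio normally starts around 0.61, about where aqueous pyrene sits, increases to 0.67–0.69, and can finish near 0.65. Drop both the percentages and the exponential. For each cuvette, calculate R = I(387)/I(376) and plot R(t) − R(0), using the intact particles for R(0). Look for a rise of 0.03–0.08 that enzyme-free controls don't show. Sample every few minutes early on, since a fast polymer can peak in about an hour. Then find the peak time in each replicate separately, and rank the samples by the mean of those times, giving their spread.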